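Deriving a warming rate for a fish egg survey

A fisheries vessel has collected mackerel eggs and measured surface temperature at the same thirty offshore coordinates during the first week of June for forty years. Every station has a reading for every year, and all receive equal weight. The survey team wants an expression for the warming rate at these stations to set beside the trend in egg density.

Begin by checking whether sampling positions change with time. Write temperature as T = c + g × x + b × t, where x is position, g is the spatial gradient and t is year. Averaging each year's samples gives

observed slope = b + g × (annual drift in mean position).

On shifting merchant routes, the second term can cancel or exceed b despite latitude adjustment, so sampled and full-grid trends need comparing. Here, coordinates, weights and season repeat, making the drift zero. The observed slope therefore estimates b. Regress annual mean temperature on year as usual.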